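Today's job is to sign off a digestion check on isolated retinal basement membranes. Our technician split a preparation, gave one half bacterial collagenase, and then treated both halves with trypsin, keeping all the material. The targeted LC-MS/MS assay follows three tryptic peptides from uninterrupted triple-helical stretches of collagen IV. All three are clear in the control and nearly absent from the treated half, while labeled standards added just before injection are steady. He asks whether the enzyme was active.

If these were protein totals from an untargeted run, I would question the disappearance. Collagen IV stays prominent in such whole digests, probably thanks to peptides from its collagenase-resistant NC1 domains. This assay follows only helical peptides, though, so surviving NC1 cannot contribute to it. Those stretches are exactly what collagenase attacks.

I will divide each peptide's area by its standard's area and compare treated with control as usual. With all three depleted and the standards steady, I can tell him that the enzyme was active.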